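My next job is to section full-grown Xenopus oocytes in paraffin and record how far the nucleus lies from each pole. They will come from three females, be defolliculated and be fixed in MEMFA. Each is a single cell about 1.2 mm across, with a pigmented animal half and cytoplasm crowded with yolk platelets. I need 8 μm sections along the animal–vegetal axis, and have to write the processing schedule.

One cell sounds quick to process, but this one is nearly solid with stores. When a material is that crowded, a liquid may be slow to leave it, and a bath timed by size alone may finish only the outside.

If alcohol stays among the platelets, wax won't follow. I would lose the vegetal half on the knife, and with it one end of my measurement. I might even blame the xylene and shorten that step further.

Early embryos carry this same yolk, and one laboratory finds that they section better after a whole night in xylene, contrary to the standard advice about brittleness. They probably need the time for solvent exchange, though that remains unproven. Oocytes are a reasonable extension, but I must test it.

After a day in 70% ethanol, I'll use absolute ethanol and then isopropanol for an hour apiece. The oocytes will go into xylene in the evening for 12–16 hours, then into 65°C wax for one hour. A portion of that first batch will be cleared for just half an hour, and I'll keep overnight clearing if it gives a larger share of sections complete from pole to pole.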